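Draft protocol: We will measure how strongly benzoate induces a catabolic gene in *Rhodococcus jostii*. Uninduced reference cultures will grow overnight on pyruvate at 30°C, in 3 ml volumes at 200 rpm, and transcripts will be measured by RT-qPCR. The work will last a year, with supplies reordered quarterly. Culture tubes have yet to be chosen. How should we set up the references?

Comments: Every ratio will rest on a small baseline, measured while supplies are being replaced. Manufacturers hold constant only what they specify, so results can jump when a new shipment is opened. Pharmacologists meet this with human serum, where the same nucleic acid drug passes a stability test in one serum and fails in another that has more nuclease activity.

Your easily overlooked supply is the tube. If one shipment stimulated the uninduced cells, induction would appear to weaken that quarter, and you might blame the strain.

In the related *R. equi*, some plastic tubes switch on vapA at 30°C, when it should be off, giving about seventy times the transcript seen in glass. The effect varies even among lots of one product, and its mechanism is unknown. For your gene this is only a suspicion, which you can settle as follows.

1. Specify glass for starters and references, using loosely capped 16 mm tubes for the 3 ml cultures.
2. Split three independent starters between glass and any plastic you hope to use, matching fill, shaking and growth phase at harvest.
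3. Include induced cultures in glass to establish the full contrast.
4. Accept the plastic only if its uninduced values match glass within replicate variation.
5. Record the lot number, and repeat the comparison for each new lot.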